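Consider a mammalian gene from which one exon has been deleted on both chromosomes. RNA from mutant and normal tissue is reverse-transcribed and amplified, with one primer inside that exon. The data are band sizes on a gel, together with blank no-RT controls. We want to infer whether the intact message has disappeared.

Any cDNA carrying both primer sites can amplify. The available template is therefore P + R, where P comes from the parent and R from transcribed retrocopies, which are spliced messages reinserted into the genome. Deletion removes P but leaves R, at the same product length. Omitting reverse transcriptase removes both, so that control cannot separate them. Sequence differences can. Hence, search the genome for intronless matches, choose an enzyme that cuts only P, and digest both genotypes' products to completion. Fragments now report P alone, and their disappearance in the mutant demonstrates its loss.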